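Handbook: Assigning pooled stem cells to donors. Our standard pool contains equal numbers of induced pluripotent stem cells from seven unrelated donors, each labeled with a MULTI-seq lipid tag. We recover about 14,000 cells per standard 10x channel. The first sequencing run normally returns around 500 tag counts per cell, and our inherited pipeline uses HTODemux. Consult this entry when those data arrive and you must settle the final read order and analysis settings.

1. Order no top-up above roughly 100 counts per cell unless the library is noisy. Extra depth can make HTODemux and GMM-Demux worse, turning good singlets into called doublets.

2. Make demux_tags or deMULTIplex2 the primary caller, because both tolerate a wide range of depths.

3. Write down the expected doublet fraction, because sequencing cannot change the true one. At 0.8% per 1,000 cells we expect 11.2% overall. Six sevenths involve different donors, so tags should reveal 9.6%.

4. Compare old and new callers on identical barcodes at full depth and in triplicate subsamples of 0.1%, 1%, 10% and 50%. A climb beyond 9.6% suggests overcalling. Evidence is too thin to supply a general optimum, so repeat whenever reads are added.

5. Check disputed cells against several genotype demultiplexers. A consensus of one donor argues against a two-tag doublet.

6. Inspect low doublet totals and large unassigned groups before signing off. Both hashSolo and hashedDrops with a lowered threshold can let doublets through, while default hashedDrops can strand good cells.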